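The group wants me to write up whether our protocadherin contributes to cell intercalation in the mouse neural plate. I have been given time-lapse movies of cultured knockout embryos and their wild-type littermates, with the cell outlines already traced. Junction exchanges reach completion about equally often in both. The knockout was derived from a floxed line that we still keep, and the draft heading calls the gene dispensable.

I should delete the gene in scattered cells and score exchanges by where those cells sit before accepting that heading. A whole-embryo knockout lowers adhesion on all sides together, which can leave competing junctions as evenly matched as before.

Sparse Cre induction in the floxed line will give the same deletion in small clones, provided I confirm that the reporter tracks protein loss. I will map each quartet plus its ring of neighbors, since adhesion at the rim may govern what happens inside. The essential step is to tally parting, meeting and surrounding mutant cells separately, distinguishing one affected partner from two. Otherwise harmless arrangements will dilute harmful ones.

When normal exchanges have resolved, I will count persistent old junctions, four-way stalls and missorted groups as failures, and divide by all quartets in that class. My references are unrecombined neighborhoods in the same embryo and the full knockout. Sensitive positions should make sense given the protein's location and any partner mosaics.

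The precedent is narrow and comes from flies. If every class is well sampled and normal, the heading becomes much easier to defend.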